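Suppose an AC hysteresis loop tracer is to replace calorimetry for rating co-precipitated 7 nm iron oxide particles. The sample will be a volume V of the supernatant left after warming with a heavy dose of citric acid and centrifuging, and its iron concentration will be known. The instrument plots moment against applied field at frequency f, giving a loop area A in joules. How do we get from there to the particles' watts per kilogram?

The warm citric acid matters: in such supernatants, often about half the iron is nonmagnetic. It adds assayed mass but negligible loop area, depressing the rating.

Power is fA. To find the mass responsible, measure a frozen aliquot of volume v at 250 K up to 5.5 T. After subtracting water, the high-field moment follows m = m₀ + kB. Paramagnetic iron enters only the slope k, so m₀ = σcv, where c is magnetic oxide concentration and σ is core magnetization.

Hence c = m₀/(σv). Assume and declare σ = 50 A·m²/kg, compare 0.7c with total iron, and report fA/(cV).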